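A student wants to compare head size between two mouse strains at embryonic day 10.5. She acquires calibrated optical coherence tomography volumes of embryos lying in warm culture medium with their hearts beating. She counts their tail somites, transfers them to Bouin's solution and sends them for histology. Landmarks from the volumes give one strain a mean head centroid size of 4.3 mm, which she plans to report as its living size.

Question 1. When would a head measurement from embryos like these need a large upward correction?

Answer. It would need one if taken after Bouin's fixation, which can remove about a quarter of linear size, exceeding the familiar 10–20%. Fresh size would then be roughly the measurement divided by 0.735. Experience differs among laboratories, so that divisor should be checked by measuring the same embryos fresh and processed.

Question 2. Should she adjust her 4.3 mm?

Answer. No. The hearts were beating during imaging, so her landmarks describe living tissue. Bouin's came later and affects only the histology. Applying the divisor would overstate size by over a third. The embryos were also supported by liquid, so the distortion possible during scanning in air does not arise.

Question 3. How should she finish the comparison?

Answer. She should proceed normally, calculating each centroid size as the square root of the summed squared distances from landmarks to their centroid. She then compares strains, accounting for somite stage and litter, and reports the sizes as measured, with their uncertainty.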